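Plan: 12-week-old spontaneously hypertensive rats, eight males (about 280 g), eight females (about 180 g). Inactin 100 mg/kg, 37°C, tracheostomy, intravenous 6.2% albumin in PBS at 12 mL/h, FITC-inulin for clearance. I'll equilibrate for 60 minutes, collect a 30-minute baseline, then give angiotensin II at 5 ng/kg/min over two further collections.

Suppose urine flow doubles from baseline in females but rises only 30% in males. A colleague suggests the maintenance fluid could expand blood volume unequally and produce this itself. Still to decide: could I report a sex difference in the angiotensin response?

Urine flow reflects filtration minus reabsorption, so it responds to blood volume and arterial pressure as well as to angiotensin II. For your colleague to be right, the infusion would have to be large, unequal and still changing the animals after baseline.

It meets all three conditions. At 12 mL/h, females receive about 67 mL/kg/h and males about 43, so the female load is 56% greater. Plasma volumes are roughly 7 and 11 mL, respectively. Each rat will have received 18 mL by the end of baseline, and 30 mL by the finish if the later collections also last 30 minutes. That is around four plasma volumes in a female and nearly three in a male. Because 6.2% albumin is at least iso-oncotic, much of it stays in the circulation, and the kidneys cannot readily excrete the protein. Expansion will therefore continue, and the equilibration hour will not give you a steady baseline.

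With no angiotensin at all, I would expect urine flow to change over successive collections, probably rising more in females. That could plausibly produce a doubling against a 30% rise. Low-dose angiotensin II also tends to reduce urine flow unless pressure rises enough to override it, which makes fluid loading the likelier source of the diuresis. Expressing flow per gram will not remove the unequal stimulus, and inulin clearance cannot separate the causes because both affect filtration.

You could not report a sex difference in the angiotensin response from this design. Check whether 12 mL/h was meant to be 1.2 mL/h or a brief priming rate. Scale fluid to body weight, for example roughly 10 mL/kg of albumin solution to replace surgical losses, followed by 5–10 mL/kg/h of saline with about 1% albumin. Confirm stable urine flow, haematocrit and arterial pressure, and add vehicle time controls in both sexes. You can claim a sex difference if the angiotensin effect, relative to those controls, differs between sexes.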